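Can a score change while the thing it's named for stays put? Microbiologists estimate antibody targeting by sequencing coated and uncoated gut bacteria. Their index can move when one fraction is simply sequenced more deeply, possibly because error filters strip more rare variants from the shallower one.

Or take a game with two buttons, where pressing the worse one counts as exploring. Reverse the prizes, and a creature of habit keeps pressing the old winner, scoring as a great explorer. The mechanisms differ, but both numbers answer to something outside their definitions.

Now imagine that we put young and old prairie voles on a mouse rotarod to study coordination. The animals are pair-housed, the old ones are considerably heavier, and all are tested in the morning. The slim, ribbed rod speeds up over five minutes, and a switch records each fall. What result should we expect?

Again we have a number with a possible side entrance, through which another trait can set the ranking. Our counterpart to depth or habit is hanging on. If voles ride around the rod as mice do, the lighter youngsters may last longer, and we'd overstate the loss of coordination with age. I can't promise that voles do this, so we must look.

Film them, and take three things from every trial: when passive rotation begins, how many rotations follow, and when the animal falls. Stopping at the first rotation could conceal a real effect of age. If old voles walk for less time, suspect coordination. If they lose time only afterward, suspect their ability or motivation to cling.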